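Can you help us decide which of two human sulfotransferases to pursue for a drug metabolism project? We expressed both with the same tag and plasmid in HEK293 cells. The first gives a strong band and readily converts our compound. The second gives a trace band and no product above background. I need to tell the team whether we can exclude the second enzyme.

Keep it for now. Your plasmid may limit that coding sequence disproportionately, leaving too little enzyme to assay. Put both genes, with tags and Kozak sequences unchanged, into a vector carrying a different 5′ untranslated region. Blot all four constructs together and compare the loading-corrected ratio of the enzymes between vectors, as the gap may close. Then measure conversion at matched enzyme levels, using different vectors if necessary. Subtract control-cell background and include a normally expressed, catalytically dead mutant. Decide from that assay, since equal abundance may still reveal unequal activity.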